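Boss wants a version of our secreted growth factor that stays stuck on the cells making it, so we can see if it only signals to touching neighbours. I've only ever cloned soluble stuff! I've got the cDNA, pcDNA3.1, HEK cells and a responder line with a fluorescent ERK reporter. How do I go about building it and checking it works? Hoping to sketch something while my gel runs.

I'd fuse the growth factor to a transmembrane anchor. In pcDNA3.1, put a Kozak sequence, the native signal peptide, the factor without its stop codon, a 15 to 20 residue glycine-serine linker containing a Myc tag, and the PDGF receptor beta transmembrane domain, followed by a stop. That's the anchor used in pDisplay, and you can order the whole tail as a synthetic fragment for Gibson assembly. Keep any propeptide needed for folding, but make sure no processing site lies between the mature factor and the anchor. If the factor needs a free C terminus, use an N-terminal type II anchor, such as the transferrin receptor's, in place of the signal peptide.

Transfect HEK cells with the tethered version, the secreted version or empty vector, each with a fluorescent marker distinct from your reporter. After 24 to 48 hours, stain live, unpermeabilized cells for Myc to confirm that it reaches the surface.

Then wash the producers and mix them with responders at about 1:50, aiming for a confluent layer with isolated producers. Once they have attached, serum-starve for 4 to 6 hours to lower background ERK activity, and image. You're hoping for active responders touching the tethered producers, a wider halo around the secreting ones, and nothing above background with empty vector. Add recombinant factor to one well as a positive control.

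The main trap is shedding, since proteases can release tethered proteins. Put spun, filtered, serum-free conditioned medium from each producer onto fresh responders, where only the secreted version should signal. If the tethered one does too, try a metalloprotease inhibitor such as marimastat at about 10 µM, then shorten or change the linker. ERK activity can also spread between responders through their own EGFR ligands, so a second ring needn't mean leakage.

If it's on the surface but doesn't signal, try a longer, stiffer linker or the opposite orientation. If it never gets there, try the GPI anchor signal from CD55.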